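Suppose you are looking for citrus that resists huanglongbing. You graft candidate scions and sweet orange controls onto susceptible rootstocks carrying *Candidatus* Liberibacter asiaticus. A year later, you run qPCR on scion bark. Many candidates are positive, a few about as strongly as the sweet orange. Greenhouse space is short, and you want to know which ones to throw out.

Throw out none on that evidence. Each scion shares its phloem with an infected rootstock, which probably keeps supplying bacteria, and qPCR counts dead cells too. Even the shoot tip can be positive, occasionally at control levels, while the leaves stay negative and the budwood transmits nothing. So neither sampling higher nor demanding a stronger signal will rescue the test.

Confirm that every rootstock is infected, then ask three questions of candidates and controls alike. Do the leaves become infected? Test midribs and young flush repeatedly, ideally for two years. Does the wood transmit? Graft two apical pieces onto healthy sweet orange and test the recipient's leaves at 12 and 24 months. Finally, does regrowth draw infection upward? Cut back to 5 cm above the union and test new leaves after 30 days.

Discard for reproducible leaf infection or transmission like that of controls. If all three tests are negative while controls turn positive, keep monitoring the candidate as apparently resistant. Few genotypes have been examined this way, and low-level infection remains possible.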